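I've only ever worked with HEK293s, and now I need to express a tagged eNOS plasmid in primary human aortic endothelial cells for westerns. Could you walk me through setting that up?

Primary aortic endothelial cells express lipofected plasmid poorly, probably partly because they sense cytosolic DNA, and are easily killed by standard HEK conditions. For westerns, I'd lipofect gently and dampen that response with the TBK1/IKKε inhibitor MRT67307, which can raise expression severalfold.

1. Grow the cells in complete endothelial medium, such as EGM-2, on gelatin or fibronectin. Use passages 3 to 6, seeding 200,000 per well of a 6-well plate for 80 to 90% confluence the next day.
2. Prepare endotoxin-free plasmid at about 1 µg/µL and confirm expression in your HEKs, saving that lysate as a positive control. A C-terminal tag is best, since an N-terminal one blocks myristoylation and membrane targeting.
3. Per well, mix 500 ng of DNA and 1 µL of P3000 in 250 µL of Opti-MEM. Combine with 3.75 µL of Lipofectamine 3000 in another 250 µL and wait 10 minutes.
4. Add MRT67307 to 5 µM final, then the complexes. Complete medium is fine, though omit heparin and antibiotics if expression is poor. Treat GFP and empty vector controls identically, and include an inhibitor-free well to confirm the gain.
5. After 4 hours, or sooner if cells look stressed, rinse and add fresh medium again containing 5 µM MRT67307, since brief treatment is ineffective. Wash it out at 24 hours and check GFP.
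6. At 48 hours, scrape into 80 to 100 µL of cold RIPA with protease inhibitors, adding phosphatase inhibitors for phospho-eNOS.
7. Load 20 to 30 µg on a 7.5% gel and wet transfer at 100 V for 90 minutes, kept cold. Expect about 135 to 140 kDa, or 160 to 165 kDa with GFP. Probe for the tag as well as total eNOS, because these cells make their own.

The inhibitor's effects may outlast washout, so for signaling work, check that eNOS localizes and responds to VEGF normally.

If expression stays weak, or you study inflammation, autophagy or metabolism, use nucleofection. Harvest at 70 to 80% confluence and pulse 500,000 cells in 100 µL of solution with 2 µg of DNA, using Lonza's endothelial kit and program. Add warm medium, transfer gently into one coated well, and change the medium after about 4 hours. Losing a third or more is common.

If you need most cells expressing, use adenovirus for short experiments or lentivirus for sustained expression.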